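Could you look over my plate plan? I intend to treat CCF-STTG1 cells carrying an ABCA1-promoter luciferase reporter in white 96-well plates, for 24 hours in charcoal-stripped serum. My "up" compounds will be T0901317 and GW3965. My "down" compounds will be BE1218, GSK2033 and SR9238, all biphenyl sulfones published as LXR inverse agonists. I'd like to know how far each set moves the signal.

Leave the sets unassigned for now. In your system BE1218 partially activates the reporter, whereas GSK2033 and SR9238 take it below vehicle, so your "down" average would blend opposite effects.

Run a dilution series of every ligand in your medium and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A positive plateau under 100 marks a partial agonist, and negative values mark a suppressor. SRC1 recruitment to LXRβ can support each call.

Then fix the sets by the direction of endogenous ABCA1 mRNA at your working doses, provided T0901317 induces it and the cells stay viable.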